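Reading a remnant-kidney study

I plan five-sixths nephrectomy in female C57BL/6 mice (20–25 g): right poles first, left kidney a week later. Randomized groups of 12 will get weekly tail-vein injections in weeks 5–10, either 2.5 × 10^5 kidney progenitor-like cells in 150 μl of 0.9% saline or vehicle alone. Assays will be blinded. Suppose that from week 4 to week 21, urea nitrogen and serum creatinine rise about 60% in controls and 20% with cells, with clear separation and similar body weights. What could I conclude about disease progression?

The comparison rests on two randomized groups that share the surgery, handling and injections, with a baseline taken before treatment. The question is whether anything besides kidney function could separate their markers.

Saline is one candidate, since extra fluid can lower urea and creatinine, and vehicle controls might then misrepresent untreated disease. However, 150 μl is only about 6 to 7.5 ml/kg once a week, small beside a daily water intake of several milliliters. It is excreted within roughly a day, whereas the final measurement comes eleven weeks after the last dose. Both groups also receive the same volume, so any effect should cancel. To explain the result, saline would have to act lastingly and differently in the two groups, which is implausible.

Marker production would not necessarily cancel, because creatinine depends on muscle mass and urea on protein intake. From equal baselines, the treated group ends at 1.2/1.6, or 75%, of the control level. Explaining that without a difference in clearance would require about a quarter less production of both markers. Similar body weights make muscle loss or underfeeding on that scale unlikely.

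The assay could also contribute, since the Jaffe method reads substantial noncreatinine material in mouse serum. A background shared by both groups does not cancel in a percentage change, but it would shrink the apparent rises without creating a separation. Urea also agrees by independent chemistry.

The supported conclusion is that the cell treatment slowed the loss of renal function relative to vehicle through week 21, with a benefit still evident well after dosing ended. Progression was attenuated but not halted, since both markers still rose. The percentages should not be read as an exact measure of filtration preserved, and claims about reduced fibrosis, engraftment or a property unique to progenitor cells would need their own evidence.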